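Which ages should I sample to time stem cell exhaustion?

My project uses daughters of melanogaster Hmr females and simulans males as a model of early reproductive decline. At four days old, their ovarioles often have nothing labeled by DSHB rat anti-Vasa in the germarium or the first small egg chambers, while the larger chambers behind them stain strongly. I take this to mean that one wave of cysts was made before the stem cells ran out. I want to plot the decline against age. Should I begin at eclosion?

Those small, unlabeled egg chambers are the giveaway. An egg chamber normally forms around a germline cyst, so look for nurse cell nuclei in them with DAPI. If they are there, your stain is skipping germ cells.

The DSHB monoclonal reacts with Vasa from melanogaster but not from simulans. In these hybrids, the simulans protein alone has been seen through stage 3, with melanogaster protein arriving afterward. A continuously productive ovariole would then have a dark tip and bright older chambers, exactly like your "last wave."

Rebuild the time course this way.

1. Switch to an antibody that you have confirmed on germaria of both parents. A rabbit polyclonal at 1:500, following 3.7% formaldehyde for 30 minutes, is a reasonable first attempt, but each serum needs testing.
2. Expose for the hybrid germarium. Its signal may be feeble, and exposing for the large chambers could lose it.
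3. At every age, include the monoclonal in another channel. Among germaria that the new antibody labels, the proportion that the monoclonal leaves dark is its miss rate. The delay is documented only in young adults of one cross and its cause is unknown, so do not assume a constant correction.
4. Add independent markers to establish which tips are truly vacant. Use Traffic jam for the soma and alpha-spectrin for spectrosomes and branched fusomes. For your question, it matters that a stem cell needs both a round spectrosome and niche position, because differentiating cells can move into the tip.
5. Express occupancy at each age as germaria with germ cells over all germaria examined, noting the antibody and how you picked ovaries. Tally stem cells separately.

Starting at eclosion is sensible, and considerable real loss is likely. For now, though, your dark tips show only that melanogaster Vasa was undetectable.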